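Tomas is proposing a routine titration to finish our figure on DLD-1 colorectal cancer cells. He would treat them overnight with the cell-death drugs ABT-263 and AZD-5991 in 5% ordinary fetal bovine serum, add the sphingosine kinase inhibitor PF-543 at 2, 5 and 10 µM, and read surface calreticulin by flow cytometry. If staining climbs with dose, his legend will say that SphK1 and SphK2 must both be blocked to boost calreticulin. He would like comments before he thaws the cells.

The titration cannot support that legend. All three doses reach SphK2 as well as SphK1, so none tests SphK1 alone. In DLD-1 cells in delipidated (lipid-stripped) serum, just 100 nM PF-543 raises the calreticulin induced by these drugs by roughly 40%, probably through SphK1 only. Whether the stripping is necessary remains open, so he needs that dose in both sera.

He should plate for 24 hours, rinse, and switch to 5% ordinary or delipidated serum from one lot. The death drugs should give similar, submaximal signals in both media, starting from 0.25 µM ABT-263 and 0.125 µM AZD-5991 in delipidated serum. He should give vehicle, 100 nM or 5 µM PF-543 for 20–24 hours, with and without these drugs. Within each serum, he then divides the combination signal by the signal from the death drugs alone.

He can keep ordinary serum if 100 nM works there, and should switch if it works only after stripping. The legend should name an isoform once its knockdown mimics the inhibitor and leaves it little further effect.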